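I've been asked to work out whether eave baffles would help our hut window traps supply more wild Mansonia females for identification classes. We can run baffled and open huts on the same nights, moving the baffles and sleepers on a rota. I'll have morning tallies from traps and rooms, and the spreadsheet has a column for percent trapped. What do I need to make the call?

I need specimens, so numbers trapped must decide. For anophelines, baffles can lift percent trapped roughly 20 points while rooms yield fewer and traps gain nothing detectable. That's known from one Tanzanian site and trap design, and labs' findings vary, so I'll check for it in Mansonia. By species, I'll estimate baffled-to-open ratios for trap and room counts separately, allowing for hut, sleeper and date. I'll request baffles only if the trap ratio's whole confidence interval exceeds one.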